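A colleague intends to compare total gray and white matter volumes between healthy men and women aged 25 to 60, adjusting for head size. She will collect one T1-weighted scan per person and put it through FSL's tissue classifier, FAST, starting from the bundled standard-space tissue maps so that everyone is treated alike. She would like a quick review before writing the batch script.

A segmentation carries the imprint of the maps that started it. With FAST's bundled MNI maps, gray and white matter both match manual labels less closely than they would with no priors. Age mismatch probably falls short of explaining the whole loss. Treating everyone alike does not remove the error, and averaging the output into study priors preserves some of it.

She should change the first pass above all, running it on extracted, bias-corrected brains with no priors. She should then pool men and women in five-year age groups, align each group nonlinearly to its own average template, and average the warped partial volume maps for each tissue. After registering the appropriate averages to each participant, she should segment again, passing the maps with `-A` and the transform with `-a`. Adding `-P` keeps them in the final classification, which is where age matching pays off.

Both tissues will overlap manual labels better than under her plan, although only gray matter clearly improves on the first pass. Her comparison includes gray matter, so I recommend scripting both passes.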